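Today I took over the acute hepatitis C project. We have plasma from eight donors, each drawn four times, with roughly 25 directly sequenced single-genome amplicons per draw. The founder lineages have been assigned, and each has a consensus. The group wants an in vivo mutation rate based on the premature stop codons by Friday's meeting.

Counting every stop-bearing genome is tempting, but it assumes none has descendants. Defective genomes can persist, so one mutation could enter my tally several times. Rescue by intact genomes is the likely explanation, although that is inferred.

I will start by checking tryptophan codons for excess G-to-A changes in APOBEC3 contexts. Any editing targets need a separate rate, with repeats merged only given evidence of descent, such as shared linked mutations outside hotspots.

For the other sites, I will call single-base stops against their founder consensus and pool each donor's four draws. Removing duplicates draw by draw would miss persistent stops. Each distinct combination of donor, lineage, position and substitution adds one to N. T is the number of possible stop-creating substitutions across all genomes, including identical ones. Then μ = 3N/T, with an exact Poisson interval.

Could I be merging real events? With 100 genomes, 500 possible changes each and μ near 0.00003, I expect only about 0.00025 coincidental pairs per donor.

On Friday I will also show the repeats and the uncollapsed rate. Even my estimate probably runs high, since lone stops may be inherited or be reverse transcription errors.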